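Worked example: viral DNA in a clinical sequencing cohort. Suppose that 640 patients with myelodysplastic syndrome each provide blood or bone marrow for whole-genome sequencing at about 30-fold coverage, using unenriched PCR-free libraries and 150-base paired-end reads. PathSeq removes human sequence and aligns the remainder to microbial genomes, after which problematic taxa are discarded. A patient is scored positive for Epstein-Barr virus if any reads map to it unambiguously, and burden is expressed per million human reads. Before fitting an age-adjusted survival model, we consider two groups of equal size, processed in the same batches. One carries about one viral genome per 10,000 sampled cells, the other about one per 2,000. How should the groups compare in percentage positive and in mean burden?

Start with how many viral fragments you would expect. Thirty-fold coverage of diploid cells gives 15-fold coverage of something present once per cell. For a 172 kb EBV genome, that is about 8,600 read pairs. Your groups therefore average roughly 0.86 and 4.3 pairs per patient. Pairs are the sampling unit, because mates come from the same molecule.

At those counts, chance matters greatly for individuals. The probability of seeing at least one pair is 1 minus exp(−mean), so many carriers in the lower group will score negative. Group means remain unbiased if you keep the zeros, and 320 patients give roughly 275 versus 1,380 pairs, ample to show the difference.

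Misalignment would need to contribute a sizeable fraction of a pair per patient to distort this. That is unlikely with unambiguous 150-base matches after human subtraction. Discarding ambiguous reads would lower both means proportionally.

Expect roughly 58% versus 99% positive, somewhat less after filtering, and a fivefold difference in mean burden, about 0.003 versus 0.014 viral reads per million human reads, assuming 620 million human reads. Everyone here carries the virus, so in your survival model, positivity is a noisy indicator of higher load and does not establish infection status.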